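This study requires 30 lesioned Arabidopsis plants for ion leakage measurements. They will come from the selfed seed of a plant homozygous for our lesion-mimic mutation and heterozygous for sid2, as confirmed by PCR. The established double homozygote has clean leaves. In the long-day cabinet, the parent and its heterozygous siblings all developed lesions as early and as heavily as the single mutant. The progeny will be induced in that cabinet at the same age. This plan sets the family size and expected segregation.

A normally recessive mutation can suppress lesions in a single copy, as sid2 does in atips1, leaving only a quarter of a selfed family lesioned. That requires clean heterozygotes. Ours were fully lesioned in this background under the planned conditions, so the ordinary recessive expectation applies.

We will use p = 0.75 and raise 48 seedlings, for which Np − 2√(Np(1−p)) = 30, giving about 97.5% confidence of meeting the target. We will sow extra for germination losses and test the counts against three lesioned plants to one clean.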